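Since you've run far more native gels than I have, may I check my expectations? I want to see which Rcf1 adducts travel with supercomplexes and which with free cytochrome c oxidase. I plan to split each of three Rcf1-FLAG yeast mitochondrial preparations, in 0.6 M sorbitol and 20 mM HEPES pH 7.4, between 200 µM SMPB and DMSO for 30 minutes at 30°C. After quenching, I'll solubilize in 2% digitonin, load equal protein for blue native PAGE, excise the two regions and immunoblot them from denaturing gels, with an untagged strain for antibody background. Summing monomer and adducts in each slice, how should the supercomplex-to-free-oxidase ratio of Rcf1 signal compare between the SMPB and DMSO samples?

I'd expect about the same ratio in both. SMPB turns some Rcf1 monomer into adducts, which changes where it runs on the denaturing gel. But you crosslink in intact mitochondria, where Rcf1 is already beside its partners, and adding monomer and adducts together counts it in either form.

What could spoil that is SMPB changing the assemblies themselves, by tying free oxidase to complex III, making aggregates that never enter the gel, or loosening contacts through lysine modification. To move the ratio appreciably, it would have to do that to a sizeable share of the complexes, and unevenly between your two regions.

Is that likely here? SMPB needs a lysine and an accessible cysteine within roughly 12 Å, and its NHS ester is hydrolysing during the incubation. At 200 µM for 30 minutes, I'd expect partial crosslinking, mostly between subunits that already touch. Those links leave a complex's mass essentially unchanged, while joining separate complexes requires suitably placed residues to meet. You also quench before solubilizing, so new links shouldn't form in the extract, and digitonin preserves the yeast III–IV supercomplexes without help, leaving little for the crosslinker to rescue. SMPB might retain a little loosely bound Rcf1, but that can happen in both regions. Likewise, any general loss of FLAG signal largely cancels in a ratio taken within one sample.

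So your expectation holds. The supercomplex-to-free-oxidase ratio should be similar with SMPB and DMSO, within ordinary blotting scatter across your three paired preparations. The visible difference will be on the denaturing blots, where DMSO slices give essentially monomer and SMPB slices give somewhat less monomer plus slower bands. Those that are absent from the untagged strain can be assigned to supercomplexes or free oxidase according to the slice they came from.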